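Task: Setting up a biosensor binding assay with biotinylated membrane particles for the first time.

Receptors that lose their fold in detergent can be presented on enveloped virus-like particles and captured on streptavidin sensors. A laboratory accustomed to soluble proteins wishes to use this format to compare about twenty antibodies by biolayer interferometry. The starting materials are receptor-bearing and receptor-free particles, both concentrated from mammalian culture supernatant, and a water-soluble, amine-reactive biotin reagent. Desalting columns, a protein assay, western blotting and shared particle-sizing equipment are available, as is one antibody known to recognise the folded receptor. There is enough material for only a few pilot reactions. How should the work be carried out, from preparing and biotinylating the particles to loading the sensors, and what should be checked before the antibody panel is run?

Purify both particle types, biotinylate them lightly in parallel, and use the conformational antibody to choose the mildest labelling that gives stable capture.

Start with size exclusion, for example on Sepharose CL-4B, into PBS at pH 7.4 to 8. Desalting alone leaves contaminating proteins that would be biotinylated and compete for streptavidin. Measure protein and size, confirm the receptor by western blot, and reserve some unlabelled material.

For the pilot, treat 20 to 50 µg portions at about 0.5 mg/ml with 20, 100 and 500 µM freshly dissolved reagent for 30 minutes at room temperature. Quench with 20 mM Tris and desalt twice, since residual biotin is a common cause of poor loading. Recheck size and recovery, then label the control particles under the best condition.

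Hydrate sensors for at least ten minutes in PBS with 0.1% biotin-free BSA. Omit Tween, which is present in standard kinetics buffer and can disrupt the envelope. Load at roughly 10 to 50 µg/ml and 1,000 rpm for 15 to 60 minutes, then block with biocytin and wait for a stable baseline. Particles load slowly and can give small or even negative shifts, so judge success by the subsequent antibody response. Loading wells can often be reused to save material.

Before running the panel, confirm that unbiotinylated particles barely load, that the reference antibody binds dose-dependently only to receptor-bearing particles, and that an isotype control stays flat. Poor loading suggests free biotin or underlabelling, whereas good loading without binding suggests overlabelling or sparse receptor. If labelling damages the epitope, use a biotinylated lipid or wheat germ agglutinin capture.

Screen at about 100 nM with five minutes of association and ten of dissociation, subtracting similarly loaded receptor-free sensors and a buffer blank. Use fresh sensors for each antibody, repeat the reference at the end, and titrate the binders. Report IgG affinities as apparent because of avidity, and use Fabs where monovalent constants matter.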